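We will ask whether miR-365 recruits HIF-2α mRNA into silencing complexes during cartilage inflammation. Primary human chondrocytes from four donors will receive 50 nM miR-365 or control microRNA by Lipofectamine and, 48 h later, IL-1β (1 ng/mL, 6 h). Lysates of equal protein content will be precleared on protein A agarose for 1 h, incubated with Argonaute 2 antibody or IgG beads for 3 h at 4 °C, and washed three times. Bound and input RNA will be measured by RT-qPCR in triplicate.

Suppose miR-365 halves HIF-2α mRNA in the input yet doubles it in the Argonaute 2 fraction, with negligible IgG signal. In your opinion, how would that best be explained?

I'll follow the message from the cell to the PCR well. Once transcribed, HIF-2α mRNA can remain free, bind Argonaute 2, or be deadenylated and destroyed. The input counts all surviving copies, while the beads catch only those still bound. Twice as much bound from half as much total means roughly fourfold enrichment, which is quite feasible if only a small share was bound originally.

Could the binding have happened after lysis? Mimic released from endosomes might meet Argonaute in the tube, but fresh duplex loading is inefficient in the cold. Already loaded complexes could find some targets during the incubation and inflate the enrichment, though that would not explain the depleted input.

Could handling create the difference? Preclearing and washing lose material, and some granule-associated RNA may stay in the debris, but I see no reason for those losses to favour one arm fourfold. Negligible IgG signal argues against sticky beads, and the control microRNA accounts for transfection and general competition for Argonaute.

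My best explanation is that miR-365 recruits HIF-2α mRNA into Argonaute 2 complexes and promotes its decay, with the pulldown capturing transcripts that are bound but not yet destroyed. Assigning this to a particular site would take a seed-site mutation.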